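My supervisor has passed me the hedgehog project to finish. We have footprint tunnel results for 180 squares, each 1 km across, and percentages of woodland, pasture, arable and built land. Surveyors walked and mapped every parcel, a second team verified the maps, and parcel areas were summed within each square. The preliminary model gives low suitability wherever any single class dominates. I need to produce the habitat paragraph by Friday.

Most people would begin by reading the curves at face value and concluding that hedgehogs occur in mixed landscapes. Is there any reason for me not to?

There would be if the predictors were consensus scores pooled from several classified maps. When those maps disagree, the score gets divided among classes, and an animal recorded in hard-to-classify country seems to dislike every habitat. With such layers I would map the highest class value in each square and see whether suitability peaked where it was low.

But our numbers are summed areas of parcels that people walked and verified. Forty percent pasture means forty hectares of pasture. A square with no dominant class is truly mixed, so I can do the ordinary analysis.

First, I'll check that tunnel numbers and nights were comparable among squares, and account for detection if they weren't.

Second, I'll deal with the percentages adding up to a fixed total. I'll leave one class out as a reference, since more of one necessarily means less of another.

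Third, I'll allow curved responses, because a linear term cannot show a peak at intermediate cover.

Fourth, I'll test predictions on withheld spatial blocks and look for spatial pattern in the residuals. Neighbouring squares could otherwise make the model look better than it is.

Fifth, I'll plot predictions with confidence intervals, using only combinations of cover that actually occur. I want to be sure that the declines don't rest on a handful of extreme squares.

If the pattern holds, I'll write, "Hedgehog occurrence was highest in squares containing a mixture of land cover types and lower where one type dominated." If my supervisor wants a statement about boundaries themselves, I can measure their length from the parcel maps and test that separately.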